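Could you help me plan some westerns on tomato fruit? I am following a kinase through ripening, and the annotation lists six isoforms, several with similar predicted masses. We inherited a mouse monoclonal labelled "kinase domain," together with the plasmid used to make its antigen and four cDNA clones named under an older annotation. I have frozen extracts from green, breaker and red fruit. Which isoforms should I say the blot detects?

Your most useful item is the antigen plasmid. Sequence and translate its entire insert, because "kinase domain" may describe a fragment that also includes a spliced tail. An antibody binding there would miss some isoforms with perfectly intact kinase domains.

Translate your four clones and the six database entries too. Match old names to new ones by sequence, and collapse entries encoding the same protein. Then line up each distinct protein with the antigen and mark where each stops matching. List those containing all of it as expected to react. Those containing only a portion need testing, including any that share just the start of the tail.

Express tagged versions individually in protoplasts, with empty vector alongside. Incubate a single blot with your monoclonal and rabbit anti-tag, and image them in separate channels. Signal in both means detection, whereas tag alone means that isoform is missed.

Look for the antigen segment that all detected forms have and all missed forms lack, and use it to predict the uncloned isoforms. Describe those assignments as inferred, since folding or modification can also affect binding.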